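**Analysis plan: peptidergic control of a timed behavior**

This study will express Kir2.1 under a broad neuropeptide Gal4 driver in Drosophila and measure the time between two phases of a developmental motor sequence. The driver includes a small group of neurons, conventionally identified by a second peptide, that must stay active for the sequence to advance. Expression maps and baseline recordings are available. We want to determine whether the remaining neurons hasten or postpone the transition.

We will select the protective Gal80 line by how well it suppresses our driver in the essential cells, considering promoters from every gene known to mark them. The line named for their identifying peptide may supply too little Gal80. For example, CCAP-Gal80 incompletely blocks MIP-Gal4 in the ecdysis-initiating neurons of abdominal neuromeres 1–4, where Burs-Gal80 and Pburs-Gal80 are effective. Because that ranking rests on qualitative larval staining and may vary with driver or insertion, we will verify our own choice.

**Candidates.** We will tabulate markers by segment and flag the cells with the greatest influence on timing. Lines already known to block our driver in those cells will take priority. Performance against a different driver will not qualify a line.

**Coverage.** We will record which cells each promoter omits and treat them as silenced. A bursicon line, for instance, is expected to miss the CCAP/MIP neurons of neuromeres 8–9. If omitted cells need protection, we will add a second Gal80 and validate the pair as a new reagent.

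**Acceptance.** Each candidate will be combined with the driver and UAS-mCD8-GFP, then stained for GFP and the peptide at the stage used for behavior. All relevant segments will be examined. A line will pass if the essential cells contain peptide but no detectable GFP, while the intended targets keep their GFP.

**Outcome.** We will subtract the onset time of the first phase from that of the second for each animal, reporting failures to switch separately. Groups will comprise driver plus Kir2.1 with each Gal80, the same without Gal80, and parental controls.

**Interpretation.** Residual silencing of the essential cells should favor delay and could hide an acceleration, although the size of this bias is unknown. Disagreements between lines will be assessed against the staining for both leakage and coverage. Completion of the behavior will show that enough function remains, but will not count as proof of complete suppression.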